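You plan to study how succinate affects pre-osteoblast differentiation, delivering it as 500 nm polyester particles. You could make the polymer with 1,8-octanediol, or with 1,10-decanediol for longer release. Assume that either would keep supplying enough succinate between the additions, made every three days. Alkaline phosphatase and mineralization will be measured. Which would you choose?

Model answer: Running out of succinate is no concern, since both polymers outlast the dosing interval.

The options also differ in what accompanies the metabolite. Cleaving a polyester liberates its alcohol as well as its acid, and cells respond to the whole mixture. With α-ketoglutarate polyesters, this choice reverses the outcome: octanediol particles promote osteoblast differentiation and decanediol particles suppress it, probably partly because decanediol is less well tolerated. Succinate polymers may degrade or be taken up differently, but there is reason to suspect that decanediol would make succinate look falsely inhibitory.

I would provisionally choose octanediol, ranking the cells' tolerance above prolonged release. To confirm the choice, I would measure proliferation with each free diol up to about 2.5 mM, as solubility allows. Because ingestion may concentrate exposure, I would also test both finished particles against untreated, diol-only and size-matched PLGA wells, and keep octanediol only if its particles leave the cells healthy at the working dose.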